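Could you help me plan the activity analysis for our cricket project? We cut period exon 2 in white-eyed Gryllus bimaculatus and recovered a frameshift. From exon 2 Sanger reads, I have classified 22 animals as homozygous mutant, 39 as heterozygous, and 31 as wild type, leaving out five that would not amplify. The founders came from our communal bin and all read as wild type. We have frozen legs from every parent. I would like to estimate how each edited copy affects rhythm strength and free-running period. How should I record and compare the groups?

Your comparison depends on knowing both alleles in each cricket, and those reads cannot yet tell you that. The white-eyed strain can carry a large period deletion that removes exon 2 and mimics a knockout. Your "wild types" could include intact/deletion animals, your "homozygotes" could include edit/deletion animals, and the five failures could lack the exon altogether. Carrier founders would have read as normal. The allele is documented from only one colony, so test yours as follows.

1. Retest the five for exons 1, 2, and 3 and an unlinked control. Suspect the deletion if only exon 1 and the control amplify.

2. Map any gap with amplicons along the gene, then sequence cDNA amplified from exon 1 to exon 16. The known allele's transcript lacks exons 2–10. Keep affected crickets apart as references.

3. Whatever those tests show, measure exon 2 copy number in all founders, parents, and experimental animals. This is the decisive step. Digital PCR against a single-copy autosomal reference should give about 1 for two copies and 0.5 for one. Validate it using your sequence heterozygotes, which must have two copies, and known carriers if available.

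4. Reassign the groups. Wild types need normal sequence and two copies. Edited homozygotes need only edited sequence, two copies, and two parents carrying the edit. Keep deletion carriers separate, because their phenotype is not established.

5. Screen the communal bin before using it again. Under random mating, q is the square root of the deletion homozygote fraction, and carriers make up 2q(1−q). Finding no homozygotes does not clear it. Breed replacements from cleared virgins in single pairs, checking offspring copy number and rhythms before pooling.

6. Record in constant darkness for a month or more, since animals lacking period function may develop weak, long rhythms only after two or three weeks. Compare the proportion rhythmic and rhythm strength across verified genotypes, accounting for family, and estimate period length only in rhythmic animals.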